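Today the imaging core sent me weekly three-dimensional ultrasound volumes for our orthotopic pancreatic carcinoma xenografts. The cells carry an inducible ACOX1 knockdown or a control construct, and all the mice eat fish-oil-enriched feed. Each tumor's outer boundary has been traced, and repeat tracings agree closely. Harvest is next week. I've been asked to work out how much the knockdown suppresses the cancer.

An accurate outline still encloses everything inside it. Inhibiting ACOX1 on fish oil can reduce cancer cells without shrinkage, seemingly because fluid, necrosis and perhaps stroma take their place. Ultrasound volume would miss that just as calipers would. Evidence is sparse, so I'll check our tissue. I'll drain and weigh each tumor, then have entire sections scored blind for non-necrotic, pan-keratin-positive cancer cells with intact nuclei, excluding host pancreas. I'll multiply their share of tumor tissue, necrosis and stroma included, by drained weight and compare log burdens. The volumes will only support that result.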